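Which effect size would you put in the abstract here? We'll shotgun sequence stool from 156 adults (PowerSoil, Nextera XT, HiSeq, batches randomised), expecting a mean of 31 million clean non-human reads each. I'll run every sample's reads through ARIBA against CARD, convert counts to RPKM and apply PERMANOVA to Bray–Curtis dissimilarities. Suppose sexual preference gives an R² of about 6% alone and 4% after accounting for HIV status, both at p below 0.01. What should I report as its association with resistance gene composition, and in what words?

Let's follow a resistance gene from stool to the distance matrix. It has to be extracted, sequenced, matched to CARD and covered well enough for ARIBA to assemble it. RPKM corrects the counts for depth, but cannot restore a gene that failed to assemble. At roughly 3 to 5 Gb per sample, a 4 Mb genome making up 1% of the DNA gets about tenfold coverage, while one at 0.1% gets about onefold. So rare genes will drop in and out with depth.

Could that give us our 4%? We would need depth to differ systematically between groups, and those borderline genes to carry substantial weight. Randomised batches make the first unlikely, and Bray–Curtis on RPKM is dominated by abundant genes. We should expect mostly a little noise, which we can confirm by adding log read count to the model.

We also leave behind genes in poorly lysed cells and genes too divergent from CARD to match. Everyone passes through the same filters, so this limits the result to the resistance genes we can detect without invalidating the comparison.

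At the last step, we divide up the variation. The drop from 6% to 4% tells us that about two percentage points are shared with HIV status and cannot be assigned uniquely to either variable. The remaining 4% is what sexual preference adds, obtained as a marginal term or by entering it after HIV status. It may reflect differences in gut taxa or antibiotic exposure, which is compatible with reporting an association.

We should lead with 4% and write: “Sexual preference was associated with a modest difference in gut resistance gene composition, accounting for about 4% of variation after adjustment for HIV status (PERMANOVA on Bray–Curtis dissimilarities of CARD gene abundances, R² = 0.04, p < 0.01; unadjusted R² = 0.06).”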